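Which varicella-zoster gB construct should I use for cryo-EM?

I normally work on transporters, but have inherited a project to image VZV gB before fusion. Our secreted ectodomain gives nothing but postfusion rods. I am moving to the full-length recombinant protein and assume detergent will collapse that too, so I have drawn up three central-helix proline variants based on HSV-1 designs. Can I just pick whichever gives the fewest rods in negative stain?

That screen could reward the wrong conformation. In HSV-1 gB, the central helix is straight in the closed trimer, kinked in an open intermediate called primed, and straight again after fusion. H516P and N511P favor the kinked form, so the closed state disappears along with the rods.

Your ectodomain also lacks the membrane anchorage that helps restrain gB. With the membrane-proximal region holding the fusion loops and the N-terminal tethering helix linking protomers, about 80% of unmutated HSV-1 gB stays closed in mild detergent. I would proceed this way.

1. Express the entire mature wild-type protein in human cells, with a signal peptide and N-terminal tag.
2. Solubilize it in DDM/CHS at pH 8.
3. Sort the compact particles in 3D, counting sealed tops with straight helices separately from cracked tops with kinked ones.
4. If you need more homogeneity, use your closed map to place a disulfide corresponding to HSV-1 S392C/A527C, and compare its structure with wild type.

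VZV appears to retain the tethering helix, but it may behave differently, so let your own counts decide.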